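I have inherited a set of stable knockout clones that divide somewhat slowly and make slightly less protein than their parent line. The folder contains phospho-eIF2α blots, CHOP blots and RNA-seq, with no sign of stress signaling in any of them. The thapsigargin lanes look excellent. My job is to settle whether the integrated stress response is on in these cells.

I am tempted to say no, but these cells have had weeks to adapt. Feedback could dampen phosphorylation and transcription together, so the three negatives may share one blind spot. Thapsigargin only tells me that a large response would show.

I need to measure ATF4 translation. I will put a red fluorescent protein behind ATF4's two upstream open reading frames, with GFP on a separate copy of the same promoter. I will keep transduction below 50% and sort every line identically.

Each line gets vehicle or ISRIB, starting from 500 nM for 24 hours and titrating for these cells. After confirming thapsigargin inducibility, I will record at least 5,000 single cells per sample by flow cytometry on four days. My readout, R, is the median per-cell red/GFP divided by that day's parental vehicle median.

I will call the response active if R reproducibly exceeds 1 across clones and moves back with both ISRIB and re-expression of the missing protein. I must also inspect each color, because falling GFP alone would raise R. No cutoff is established, so I will judge the shift against variation between days.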